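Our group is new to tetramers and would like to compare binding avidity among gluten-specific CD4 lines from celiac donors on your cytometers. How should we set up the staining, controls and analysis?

Titrate one batch of PE tetramer matching each line's HLA (usually DQ2.5) and deamidated epitope. Use cells 10 to 14 days after restimulation, pretreated with 50 nM dasatinib for 30 minutes to limit TCR internalization. Stain 200,000 per well with eight threefold dilutions from 30 µg/mL for one hour at 37 °C, then add CD3, CD4 and viability stains on ice.

Include an irrelevant peptide tetramer at every dose, a known positive clone and single-stain controls. Keep to one cytometer with bead-standardized settings.

Gate live CD4 singlets, subtract background from the tetramer-positive median fluorescence, normalize to CD3 stained separately, and fit EC50s across three runs. Mixed lines may hide a high-avidity minority that barely moves the EC50, so inspect the plots and also compare the lowest concentration staining at least twice as many cells as the control tetramer, diluting further if needed. Check that specific-cell frequencies are similar, since a higher frequency alone lowers this endpoint. If curves don't plateau, compare dissociation rates with an anti-DQ antibody to block rebinding.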